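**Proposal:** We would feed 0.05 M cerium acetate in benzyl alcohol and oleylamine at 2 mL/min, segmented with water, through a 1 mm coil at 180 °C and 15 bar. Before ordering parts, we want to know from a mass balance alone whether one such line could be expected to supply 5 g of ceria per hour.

**Review:** Making solids in a slender tube invites deposits, and this pressure stops the carrier from boiling. That could matter in operation, because freely boiling water prevents clogging in this synthesis, probably by blowing the droplets along. Holding it liquid might forfeit the benefit.

However, you ask only whether the target is within reach, and deposits can only lower the output. Multiplying 0.05 mol/L by 0.002 L/min by 172 g/mol gives about 17 mg/min, or roughly 1 g per hour. Even a perfectly clear line falls fivefold short. The ordinary calculation settles the question without a fouling trial, so report that one line at this feed cannot meet the target.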